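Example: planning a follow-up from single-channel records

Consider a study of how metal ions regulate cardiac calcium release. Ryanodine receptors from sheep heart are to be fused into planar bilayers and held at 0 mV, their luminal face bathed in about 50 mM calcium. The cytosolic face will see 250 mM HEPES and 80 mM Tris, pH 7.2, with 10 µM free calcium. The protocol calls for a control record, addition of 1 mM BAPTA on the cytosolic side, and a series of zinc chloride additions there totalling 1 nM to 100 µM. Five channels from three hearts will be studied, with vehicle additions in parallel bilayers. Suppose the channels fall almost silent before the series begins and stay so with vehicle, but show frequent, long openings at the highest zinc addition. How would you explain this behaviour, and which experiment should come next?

Let's do the calcium bookkeeping first. With roughly 10 µM total calcium, 1 mM BAPTA and a dissociation constant near 0.2 µM, free calcium falls to about 2 nM. That explains the silence, because we have removed the activating ligand.

Now, zinc also binds BAPTA, and vehicle doesn't, so the parallel bilayers wouldn't cancel any calcium displacement. How big is it? Even 100 µM zinc occupies only a tenth of the chelator, taking free BAPTA from about 990 to 890 µM. Free calcium rises by roughly 11%, staying near 2 nM. We would need around a hundredfold rise or more to approach activation, so displacement can't explain the openings.

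What about the 50 mM luminal calcium? It reaches both groups equally, and a picoampere current adds far too little to load the bath. However, calcium flowing through an open pore can reach nearby activation sites, and that contribution grows once the channel opens. It could help prolong openings in zinc, but it doesn't explain why silent channels begin opening frequently.

The same chelation matters for the dose. With a zinc dissociation constant in the low nanomolar range, 100 µM total leaves very roughly a nanomolar free, or less. The lower additions leave almost none, which fits a response appearing only at the top.

Our best explanation is that BAPTA silences the channels by removing calcium, and that zinc then activates the channel complex at roughly nanomolar free concentration, without needing activating levels of bulk cytosolic calcium. Next we should titrate calibrated free zinc, from about 0.1 to 100 nM, with free calcium held at a few nanomolar, measuring open probability and open times and finishing with excess TPEN to test reversal. Repeating this with potassium as the current carrier and low luminal calcium will show whether the long openings depend on luminal calcium.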